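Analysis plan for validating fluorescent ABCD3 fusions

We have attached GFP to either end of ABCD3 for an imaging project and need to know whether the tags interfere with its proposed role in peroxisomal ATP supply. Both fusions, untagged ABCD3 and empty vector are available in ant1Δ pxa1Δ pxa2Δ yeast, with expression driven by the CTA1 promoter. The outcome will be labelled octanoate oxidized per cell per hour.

Only cultures grown overnight on 2% ethanol, free of added fatty acids and Tween 80, will enter the primary analysis. They retain sufficient oxidative capacity. Conventional oleate induction generates oleoyl-CoA, which probably competes with ATP and could make intact and damaged fusions look equally inactive.

Retained activity will be (fusion rate − vector rate) / (untagged rate − vector rate), provided untagged ABCD3 clearly exceeds vector. Because the evidence is indirect, we will check whether added oleate reduces the gain and confirm ATP supply with a peroxisomal sensor.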